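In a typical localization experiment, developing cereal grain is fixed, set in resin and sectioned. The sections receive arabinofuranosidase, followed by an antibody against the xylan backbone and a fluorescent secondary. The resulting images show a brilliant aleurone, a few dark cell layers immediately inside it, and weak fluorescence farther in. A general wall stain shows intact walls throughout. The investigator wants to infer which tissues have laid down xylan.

The telling detail is that the dark layers sit directly under the aleurone and have had only arabinose removed. In differentiated oat, that is precisely where xylan escapes detection.

Consider three walls. One has no xylan, another has xylan shielded by arabinose, and a third has xylan shielded by acetyl esters as well. All start dark. Arabinofuranosidase lights up the second, giving an impression of success, but the first and third still look identical. Separating them requires ester removal, which alkali provides. This reasoning gives the following sequence.

First, swell serial sections for 30 minutes with 2 M urea and wash them well with PBS.

Second, expose one set to NaOH. Use 0.1 M for 30–60 minutes at room temperature as a provisional setting, and titrate to the gentlest exposure beyond which labeling stops improving. Sections must stay undamaged and attached. Give companion sets buffer or arabinofuranosidase, adding a lichenase set to examine shielding by mixed-linkage glucan.

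Third, restore neutral pH with PBS, typically in three washes of five minutes, and block for 30 minutes with 1% BSA in PBS.

Fourth, incubate with LM11 in blocking solution for an hour or more at room temperature, continue overnight at 4 °C, and detect as usual.

Fifth, require that xylanase digestion and antibody preincubation with wheat arabinoxylan each eliminate labeling of unmasked sections.

Finally, compare matching regions under identical imaging conditions. Walls that appear only after alkali held concealed xylan, so the alkali set supplies the map. Walls that stay dark remain doubtful if maternal tissues label poorly or chemical analysis finds substantial xylan.

The three-wall picture is simplified. Alkali also cuts ferulate esters and loosens walls, so acetylation remains a probable explanation, and brightness is no assay of amount. Support comes from qualitative oat images, so repeat the sequence for each species and stage.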